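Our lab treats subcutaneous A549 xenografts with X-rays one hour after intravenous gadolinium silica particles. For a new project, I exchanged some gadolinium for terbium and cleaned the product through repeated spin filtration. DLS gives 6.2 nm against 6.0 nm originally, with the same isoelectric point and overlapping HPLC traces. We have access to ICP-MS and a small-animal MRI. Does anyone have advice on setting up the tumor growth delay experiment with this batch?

**Accepted answer:** First find out whether one hour still works. Your particles sit where renal filtration is very sensitive to size, roughly 6–8 nm. Spin filters can let the smallest ones escape, leaving a population 1–2 nm larger with almost unchanged DLS. Charge and HPLC agreement cannot vouch for blood residence either.

Begin at the bench, running old and new material side by side by Taylor dispersion coupled to your ICP-MS. Resolve each trace into Gaussians so fragments are counted separately. With capillary radius r, mean elution time t and temporal variance σ², obtain D = r²t/(24σ²). Convert that to diameter using kT/(3πηD), with thermal energy kT and viscosity η.

Next comes the deciding experiment, which you need even with identical diameters. Dose A549-bearing mice as you would for therapy. For each material, collect three or more animals at 1 hour (your current interval), 4 hours, 24 hours and 7 days. Quantify gadolinium and terbium in tumor, blood, kidneys, liver, spleen and whatever else the beam crosses. Serial MRI can bridge the gaps, but your exchange lowered the gadolinium per particle, so brightness is not directly comparable.

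Plot tumor, blood and surrounding tissue together. **For each material, pick a time when the tumor still holds plenty and the other two curves have fallen.** Sample more closely if the fall lies between points. Two materials can peak in tumor together while one remains in circulation, where it could amplify the dose to normal tissue.

Then check that the terbium-to-gadolinium ratio in organs matches the injection, which suggests, but cannot prove, intact particles. Higher liver levels call for liver enzymes and histology. Should you arrive at two schedules, include same-interval arms before attributing any benefit to terbium.

Support for all this is narrow and the size mechanism is unconfirmed, so measure your delay instead of borrowing one.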